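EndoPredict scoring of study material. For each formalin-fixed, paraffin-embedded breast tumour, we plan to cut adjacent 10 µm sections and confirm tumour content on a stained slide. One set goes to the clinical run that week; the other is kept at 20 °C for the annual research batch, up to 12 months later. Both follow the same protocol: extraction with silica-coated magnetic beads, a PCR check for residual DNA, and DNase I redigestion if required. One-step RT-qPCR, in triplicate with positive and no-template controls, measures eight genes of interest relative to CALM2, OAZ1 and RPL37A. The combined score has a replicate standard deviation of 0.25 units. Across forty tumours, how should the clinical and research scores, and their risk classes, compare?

I'll follow the RNA from the block onwards. Both sets share the same fixation and embedding, and adjacent sections contain nearly the same cells, so the main difference is up to a year as cut sections at 20 °C.

Cutting exposes tissue to oxygen and moisture, so I expect some further fragmentation and chemical modification. The RNA cannot diffuse away from dry, waxed tissue, but the shortest pieces may be lost on the beads, and damaged templates may fail at reverse transcription. That could raise Ct values in the stored set. Would it move the score? The assay uses short amplicons suited to already fragmented RNA, and loss shared by the eight targets and three references cancels on normalisation. Storage would have to damage the informative transcripts selectively, by roughly half a cycle or more in a reinforcing pattern, to matter much. I think that unlikely, since all eleven sit in the same tissue and undergo much the same chemistry. A very low-yield sample could approach the detection limit, but its reference Ct values would flag that.

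Next I ask whether DNA could replace some of the lost RNA signal. Both sets get the residual DNA check and redigestion when needed, so little should reach the final measurement. Any RNA lost during that extra handling should again be broadly shared among the genes.

I therefore expect the forty pairs to lie close to the identity line, with a mean difference near zero and no meaningful storage drift. With a replicate standard deviation of 0.25, paired differences should have a standard deviation of about 0.35, putting roughly 95% within 0.7 units. Risk classes should agree for nearly all tumours. The occasional switch should involve a score within about half a unit of the cutoff of 5 and could go in either direction.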